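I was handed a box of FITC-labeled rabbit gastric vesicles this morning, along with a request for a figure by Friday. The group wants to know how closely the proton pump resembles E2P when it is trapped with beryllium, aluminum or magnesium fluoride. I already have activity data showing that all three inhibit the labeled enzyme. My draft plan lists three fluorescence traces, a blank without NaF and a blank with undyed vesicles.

Would every trace actually report movement? Aluminum fluoride can strongly dim FITC for reasons apparently unrelated to conformation. My blanks would look clean anyway, since one has no complex and the other has no dye. Inhibition only tells me that it binds.

I'll therefore request electron microscopy for that state and give its cuvette to genuine E2P, made with 5 mM each of MgCl₂ and phosphate. Then I'll judge beryllium and magnesium fluoride against it using 100 × (plateau − baseline)/baseline. I expect phosphate and beryllium fluoride to brighten the sample by several percent, and magnesium fluoride to dim it similarly.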